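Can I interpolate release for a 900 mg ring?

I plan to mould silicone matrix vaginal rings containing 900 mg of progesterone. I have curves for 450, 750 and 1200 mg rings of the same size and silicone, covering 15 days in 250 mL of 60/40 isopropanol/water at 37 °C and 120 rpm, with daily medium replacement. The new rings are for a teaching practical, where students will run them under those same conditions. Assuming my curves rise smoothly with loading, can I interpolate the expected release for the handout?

Yes, interpolate as you normally would.

These curves mislead when they are used to predict delivery to a wearer. Same-size silicone rings worn for about 18 days release almost the same amount of progesterone from 375 to 1500 mg, even though release in isopropanol/water roughly triples. A dose prediction would therefore need assays of the drug left in worn rings.

Your rings are going into the very solvent test that your curves describe. Release keeps rising with loading in that test, so whatever limits it in the body has no bearing on your handout.

1. Put all three data sets into cumulative milligrams. With complete medium changes, multiply each concentration by the vessel volume and add up the amounts, including any drug removed in samples between changes.
2. Average the replicate rings at each time for each loading.
3. Take the two loadings that bracket yours, 750 and 1200 mg. Your ring lies (900 − 750)/(1200 − 750), or one third, of the way between them.
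4. At each time, calculate Q900 = Q750 + (Q1200 − Q750)/3, where Q is cumulative release. A straight line between neighbouring loadings is a reasonable approximation for a smooth trend.
5. Subtract successive daily totals to get each day's release. Divide by 250 mL to give the concentration students should expect before each medium change, and choose their dilutions accordingly.
6. Use the scatter among your existing replicates to show roughly how much individual rings vary.

Label the result as expected release in 60/40 isopropanol/water, list the temperature, agitation and replacement schedule beside it, and put it in the handout.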